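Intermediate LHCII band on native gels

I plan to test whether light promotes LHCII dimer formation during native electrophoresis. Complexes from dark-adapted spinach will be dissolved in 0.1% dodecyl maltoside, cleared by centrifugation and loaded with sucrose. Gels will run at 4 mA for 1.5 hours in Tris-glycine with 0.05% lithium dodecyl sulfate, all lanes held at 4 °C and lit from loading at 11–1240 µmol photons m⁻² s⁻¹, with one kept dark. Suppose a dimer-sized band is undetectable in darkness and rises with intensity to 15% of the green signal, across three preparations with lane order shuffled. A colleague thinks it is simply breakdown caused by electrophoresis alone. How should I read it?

A mild native gel separates pigment-protein complexes largely by size, and its detergent can dissociate some trimers along the way. However, your dark lane experiences the same detergent, current, temperature and running time. If electrophoresis alone produced the band, it would appear there too, and would have no reason to track light intensity. Instead, it rises from undetectable to 15% of the green signal across three preparations, and shuffling the lanes excludes a position effect. Your colleague's explanation therefore doesn't fit. Read the result as showing that light promotes formation of a dimer-sized LHCII species, in an intensity-dependent way, under your electrophoresis conditions.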